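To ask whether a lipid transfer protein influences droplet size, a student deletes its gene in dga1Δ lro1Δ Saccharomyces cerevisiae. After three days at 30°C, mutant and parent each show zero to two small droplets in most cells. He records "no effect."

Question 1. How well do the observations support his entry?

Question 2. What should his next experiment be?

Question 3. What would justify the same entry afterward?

Answer 1. The nearly empty parent cells make this weak evidence. With only steryl esters to store, yeast at 30°C form so few droplets that even seipin deletion barely shows.

Answer 2. He should culture the parent, mutant and a matched sei1Δ control at 37°C for 24 hours in inositol-free synthetic glucose medium. This increases steryl esters and droplet counts, making seipin defects pronounced.

Answer 3. All strains must remain viable, the parent must gain droplets, and sei1Δ must show tiny and supersized ones, while his mutant's counts and size distribution still match the parent's.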